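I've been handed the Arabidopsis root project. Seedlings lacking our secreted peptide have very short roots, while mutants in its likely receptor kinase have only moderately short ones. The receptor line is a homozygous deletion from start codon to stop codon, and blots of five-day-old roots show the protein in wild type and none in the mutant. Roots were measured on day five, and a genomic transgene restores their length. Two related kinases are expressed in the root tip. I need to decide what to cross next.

A mutant reveals a gene's whole contribution only if it makes no functional protein. So before blaming another receptor, I should ask whether some of this one survives. That would be a real worry with a promoter lesion that spared the coding sequence, or a frameshift that missed an isoform. In either case I would get a true null first.

Here the entire coding region is gone, and the protein is absent from the very tissue and stage we score. The rescue also ties the root defect to this gene. Leftover receptor cannot explain the milder phenotype, and making another allele would only delay things.

Redundancy is therefore the sensible thing to test. I'll cross our deletion to a null in each related kinase, identify double homozygotes in the F2, and measure their progeny beside wild type, the singles and the peptide mutant. If a double approaches the peptide mutant, that supports overlapping receptor functions, although binding needs its own assay. If both fall short, I'll build the triple.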